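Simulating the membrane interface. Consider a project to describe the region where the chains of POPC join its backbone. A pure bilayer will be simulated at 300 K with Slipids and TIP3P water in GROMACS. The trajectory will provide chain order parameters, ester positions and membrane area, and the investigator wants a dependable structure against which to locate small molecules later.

Select the parameter version by the part of the lipid being measured. The customary practice of taking the newest release and validating its area per lipid fails here, since the original and 2020 versions have equal areas. The update describes headgroup and glycerol order more accurately, yet roughly triples the sn-1 order error and removes the depth offset between the esters.

For this region, load the original POPC parameters, which better reproduce both sn-1 order and bilayer thickness. Apply 1.4 nm electrostatic and van der Waals cutoffs with Verlet lists, particle-mesh Ewald and dispersion corrections. Cutoffs of 1.2 nm perform similarly at lower cost, whereas 1.0 nm inflates the area. Report the original's weaker headgroup and glycerol order, together with its faulty splitting at g1 and sn-2 C2 and C3.

The update's defect may stem from its glycerol refit or from an incorrect torsion in the release or a particular topology. The original avoids it either way. The trade-off is not established for other lipids, mixtures or temperatures, nor are its consequences for solutes. For ester or sn-1 measurements in pure POPC at 300 K, choose the original.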